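Metabolite profiling is often used to find the natural molecule that carries out a drug's effect. Researchers treat cells and shortlist whatever rises most. Yet the active molecule can fall inside the cells, possibly because they export it into a volume of medium so large that it escapes notice.

Neuroscientists risk the opposite error when they count neighbouring sister astrocytes, a kind of brain cell, as recent births. Pairs remain plentiful after division has all but ceased, since they drift apart more slowly and some probably stay put. A quick exit can make a busy source look idle, and a slow exit can make an idle one look busy.

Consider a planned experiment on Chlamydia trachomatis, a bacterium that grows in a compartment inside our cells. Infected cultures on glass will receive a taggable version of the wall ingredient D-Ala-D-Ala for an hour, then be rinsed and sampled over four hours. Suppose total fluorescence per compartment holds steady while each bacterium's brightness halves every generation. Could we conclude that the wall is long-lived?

This, too, is an inventory standing in for a rate. Tagged wall corresponds to the metabolite or the cell pairs, construction to their production, and demolition to their export or separation. Steady fluorescence could mean little demolition, or brisk demolition with equally brisk replacement. Choosing the first could greatly overstate the wall's lifetime. The difference is that the neglected flow here is the incoming one, which can be shut off.

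In Chlamydia, probe that survives the rinse keeps feeding a rapidly renewed wall, and flooding cultures with the untagged ingredient helps little. The informative experiment adds 125 µM MP265, a reversible inhibitor of wall construction, after the rinse. Confirm that it prevents tagging, include solvent-only controls, and sample several times within the first hour, expecting most fluorescence to disappear by halfway. Then remove the inhibitor, supply no new probe, and look 30 and 60 minutes later for the glow to return.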